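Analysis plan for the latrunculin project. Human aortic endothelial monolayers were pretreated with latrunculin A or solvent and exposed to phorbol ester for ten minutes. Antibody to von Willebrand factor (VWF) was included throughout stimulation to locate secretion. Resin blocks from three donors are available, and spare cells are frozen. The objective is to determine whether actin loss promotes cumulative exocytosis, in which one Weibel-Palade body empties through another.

The existing blocks cannot isolate the drug's effect. Antibody retains VWF at exit sites and can act together with slowed expulsion to produce extensive cumulative fusion, even when antibody-only cells look normal.

We will repeat each donor's experiment, crossing latrunculin or solvent with antibody present or absent during stimulation. All samples will receive anti-VWF and 10 nm gold after fixation, unpermeabilised. The endpoint, F, is the fraction of fused granules clearly contacting another in serial sections, a proxy for fusion.

The primary estimate is F(latrunculin) − F(solvent) without antibody. The interaction is that difference with antibody, minus the primary estimate.

An increase confined to the combination will be reported as a consequence of obstructed release, probably through stalled clathrin-mediated retrieval. We will count connected coated buds as supporting evidence, since slow scission can make them accumulate. Granule lifetime will not be accepted as sufficient explanation, because actin disruption alone can hold granules open for minutes without extra cumulative events.

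Evidence for this interaction is limited and comes from cytochalasin, so these arms will check whether latrunculin behaves similarly.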